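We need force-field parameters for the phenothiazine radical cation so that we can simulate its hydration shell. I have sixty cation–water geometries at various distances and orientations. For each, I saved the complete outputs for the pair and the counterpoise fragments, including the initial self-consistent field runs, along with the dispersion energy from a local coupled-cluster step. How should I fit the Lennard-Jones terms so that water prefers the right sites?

Settle the target energies first, because the fit will absorb their errors. Your data allow an HFLD estimate, and the easy mistake is to pair the dispersion with the restricted reference energy printed beside it. For an aromatic radical cation with water, that can cost a sizable fraction of a kcal/mol, enough to matter when thermal energy is about 0.6 kcal/mol.

1. Retrieve the unrestricted Hartree–Fock (UHF) energies, or compute them if your initial runs were restricted. Set each target to E_UHF(pair) − E_UHF(cation) − E_UHF(water) + E_disp. Only E_disp needs restricted orbitals, and UHF's troubles in MP2 are no objection here.
2. Screen ⟨S²⟩ in the cation and all pairs. If it is strongly inflated, by upward of about 0.2 as a tentative guide, prepare restricted open-shell and quasi-restricted targets too, and let DLPNO-CCSD(T) decide.
3. Spot-check with DLPNO-CCSD(T) regardless, including a close sulfur–oxygen contact, which might be hemibonded. Wherever decomposition shows large nondispersive correlation, substitute full-method energies.
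4. With charges fixed, fit the total force-field interaction to the targets by least squares, and test the site ordering on withheld geometries.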